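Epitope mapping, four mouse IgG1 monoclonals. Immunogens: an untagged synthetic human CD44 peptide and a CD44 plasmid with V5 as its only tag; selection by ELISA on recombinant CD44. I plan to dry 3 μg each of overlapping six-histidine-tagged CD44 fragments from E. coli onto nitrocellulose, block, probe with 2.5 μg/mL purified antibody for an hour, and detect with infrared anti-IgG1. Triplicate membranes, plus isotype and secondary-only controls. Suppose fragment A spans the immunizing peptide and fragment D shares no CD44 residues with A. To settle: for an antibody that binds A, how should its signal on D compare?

The main thing A and D have in common is the six-histidine tag, so an antibody against it would light up both and mislead your mapping. For that to happen, though, you would need to have raised and selected a tag-reactive clone. Your peptide was untagged and your plasmid encoded only V5, so neither immunogen presented polyhistidine. Even if the ELISA antigen was His-tagged, screening can only pick from what the mice made, and a chance tag binder is unlikely. An anti-V5 clone would have nothing to bind on these fragments.

The other possibility is nonspecific binding, since 3 μg is a generous spot and will include some E. coli protein. To confuse the assignment, that binding would have to approach the signal from a real epitope. Purified monoclonals at 2.5 μg/mL, roughly 17 nM, should give no more than a faint spot on a blocked membrane, and your isotype and secondary-only controls will reveal general stickiness. A monoclonal could also cross-react with a similar motif in D, but nothing you describe suggests one.

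An antibody that binds A should therefore give a much weaker signal on D, at or near the level of the controls. Fragments that overlap A and contain the whole epitope should also be positive, which will let you narrow down the site. You can run the blot as planned and read A-positive, D-negative as recognition of CD44 sequence within A.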